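How could a useless treatment appear to save lives? I've been reading about small survival trials that take a published stress, such as a frost, to kill every untreated plant. If that claim rests on a handful of plants, many may survive anyway, and each is counted as a rescue.

What strikes me is that declaring one part of a calculation known simply moves its error into the part being estimated.

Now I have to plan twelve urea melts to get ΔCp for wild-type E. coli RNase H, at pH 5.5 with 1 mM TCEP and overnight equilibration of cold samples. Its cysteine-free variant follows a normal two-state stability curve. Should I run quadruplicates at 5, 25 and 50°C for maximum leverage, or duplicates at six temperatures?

The first design takes the curve's shape on trust, since three temperatures always fit three parameters. Any departure would pass silently into the answer. Two-state behaviour borrowed from the variant is my published lethal frost, ΔCp is my treatment effect, and extra temperatures are my concurrent controls.

The analogy can't give me the direction, but that is known for this protein. Apparent ΔG plateaus below 15°C, leaving a 5°C point about 1 kcal/mol above the proper curve. I'd underestimate ΔCp by around a quarter.

So I'll take six temperatures. The plateau needs one particular cysteine, which makes the variant misleading, and it survives both reductant and overnight waiting. Its mechanism is unknown. I'll run pairs at 5, 15, 25, 35, 42 and 50°C. Unlike trial controls, the coldest pair won't enter the final estimate: I'll fit from 15°C upward, show how far that pair sits above the extrapolation, and report how ΔCp changes with the cutoff.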